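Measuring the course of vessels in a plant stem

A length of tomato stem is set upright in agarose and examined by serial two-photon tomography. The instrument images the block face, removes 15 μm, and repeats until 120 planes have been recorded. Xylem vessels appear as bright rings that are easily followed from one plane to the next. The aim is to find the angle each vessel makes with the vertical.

The usual approach joins ring centres through the stack, trusting its smoothness. Yet planes that match their neighbours can drift by up to a few hundred microns overall, mainly in one direction, making upright vessels lean. Aligning the rings would erase real lean too.

Instead, embed the stem among fluorescent spherical beads about 90 μm across. A sphere's cross-sections share one centre, so any displacement between planes reveals their relative offset. Solve for all offsets together by least squares, fixing one plane, and subtract them before measuring angles. That drift estimate rests on one instrument, so plot your own offsets against depth.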